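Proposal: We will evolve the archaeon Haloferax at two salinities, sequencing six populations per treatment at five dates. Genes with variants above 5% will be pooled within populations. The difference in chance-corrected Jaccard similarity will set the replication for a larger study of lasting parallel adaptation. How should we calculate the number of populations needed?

Review: Your calculation will inherit whatever contributes to the pilot score, and unequal background can masquerade as an effect. Cell extracts, for example, can register binding in a fluorescence assay without any target, probably because nucleic acids slow the probe's tumbling.

Here the background is private mutations recorded once, which lower similarity by expanding the union. If one salinity yields more, you could budget for a difference that lasting adaptation doesn't show.

Neither the frequency threshold nor the chance correction removes this dilution. Count occurrences of each mutation before merging by gene, and estimate the difference both with all mutations and with those present at two or more dates. Report both, but size the study from the persistent sets, treating populations as the independent units. Keep repeated sequencing in the budget, because endpoints alone cannot reveal persistence.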